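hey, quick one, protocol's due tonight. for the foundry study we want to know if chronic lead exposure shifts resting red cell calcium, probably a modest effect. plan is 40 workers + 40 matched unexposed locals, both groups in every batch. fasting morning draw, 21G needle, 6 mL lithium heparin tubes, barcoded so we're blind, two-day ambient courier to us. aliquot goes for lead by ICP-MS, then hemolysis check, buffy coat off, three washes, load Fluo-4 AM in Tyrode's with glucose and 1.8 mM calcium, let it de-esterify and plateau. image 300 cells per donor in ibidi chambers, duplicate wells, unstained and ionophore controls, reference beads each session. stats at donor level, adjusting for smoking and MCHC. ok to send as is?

Let's follow a tube from the arm to the microscope. Lithium heparin leaves plasma calcium available and supplies no fuel. Blood starts with roughly 5 mM glucose and consumes very roughly 0.3 to 0.5 mM per hour at room temperature, so we run out during the first day. ATP then falls, the calcium pump slows, and calcium leaks in, all potentially without hemolysis, though labs' results on this storage effect are mixed. Glucose in the Tyrode's may revive the pump, but we can't assume it restores the original resting state. Shipping both groups together doesn't rescue us either, because lead-exposed cells may tolerate starvation differently.

Next, we should ask what the dye sees. Most blood lead sits inside red cells, at roughly micromolar concentrations in exposed workers, while free calcium is roughly tens of nanomolar. That lead is largely protein-bound, which helps, but Fluo-4's chelating group binds lead far more tightly than calcium, and lead can make it fluoresce. If the dye captures even a little, we could get extra brightness that tracks the ICP-MS result and looks like a dose response. Beads, unstained cells and ionophore controls wouldn't expose that.

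Other worries hold up less well. Hemoglobin absorbs some of the signal, but we're adjusting for MCHC and have the ionophore reference. Lead can raise porphyrin autofluorescence, which the unstained cells cover. Buffy coat removal and imaging individual cells take care of leukocytes.

I'd make two changes before sending it. First, let's replace the two-day courier with same-day delivery or imaging near the foundry, loading cells within roughly four hours of the draw. I'm quite confident the current delay risks swamping or mimicking a modest effect. Second, let's add paired wells with TPEN, a membrane-permeant heavy metal chelator, at a dose that clears the signal from lead spiking while sparing the calcium response, and base the comparison on those wells. I'm less sure how large the lead interference will be, but it could produce exactly the result we're looking for.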